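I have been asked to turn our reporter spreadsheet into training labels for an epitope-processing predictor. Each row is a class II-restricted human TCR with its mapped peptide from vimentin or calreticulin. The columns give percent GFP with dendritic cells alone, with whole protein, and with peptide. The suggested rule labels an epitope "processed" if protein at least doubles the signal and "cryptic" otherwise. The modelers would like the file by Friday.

Dendritic cells make both proteins, so I cannot treat the first column as antigen-free. An epitope they display constantly might never double, and I would teach the model exactly the wrong label.

I will mark rows with high baselines as unresolved and request a rerun: class II blockade against isotype, 10 µg/mL each, with and without protein, on dendritic cells and same-donor monocytes. A blockable protein-dependent rise on either presenter earns "processed." A blockable baseline alone suggests endogenous display without identifying the peptide, so that row stays out of training pending knockdown.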